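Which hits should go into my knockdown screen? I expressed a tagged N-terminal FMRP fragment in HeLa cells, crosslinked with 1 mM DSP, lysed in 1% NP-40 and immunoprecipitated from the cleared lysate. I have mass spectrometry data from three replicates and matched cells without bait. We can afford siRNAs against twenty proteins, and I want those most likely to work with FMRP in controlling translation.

**Best answer:** The usual approach is to take the twenty most enriched proteins, but that assumes your lysate contained representative bait. At 1 mM DSP, most of this fragment can be lost in the clearing spin, probably as crosslinked RNA-protein networks. You could spend your budget on partners of the leftovers.

Before ordering, treat cells with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM DSP, plus your original dose, for 30 minutes at room temperature. Quench, lyse and spin as before. Run equal cell equivalents of pellet and supernatant on reducing blots for the fragment and endogenous FMRP. Choose the highest dose before either pellet-to-supernatant ratio clearly exceeds its untreated value. Expect something near 10 µM, although that figure has narrow support and your cells may differ.

If your original dose pellets the bait, repeat the pulldown at the new one. Check crosslinking on a non-reducing gel, confirm bait enrichment, and rank hits from at least three replicates against identically treated cells without bait. Pick your twenty from that ranking, remembering that some associations may run through RNA.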